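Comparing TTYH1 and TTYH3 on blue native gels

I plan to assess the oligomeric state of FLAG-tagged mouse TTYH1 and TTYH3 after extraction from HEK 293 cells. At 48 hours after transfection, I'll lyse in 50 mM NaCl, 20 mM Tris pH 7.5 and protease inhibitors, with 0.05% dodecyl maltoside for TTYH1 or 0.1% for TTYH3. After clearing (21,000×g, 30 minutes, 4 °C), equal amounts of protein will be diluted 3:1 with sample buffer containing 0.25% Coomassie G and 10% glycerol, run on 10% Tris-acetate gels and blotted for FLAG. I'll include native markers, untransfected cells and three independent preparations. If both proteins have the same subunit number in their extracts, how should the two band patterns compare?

If I imagine this comparison misleading me despite clean controls, I end up at the material bound to each protein. Soluble markers and untransfected cells cannot reveal how much lipid, detergent and dye a membrane complex carries, and repeats would reproduce any bias.

The unequal detergent is my first suspect. The concentrations are about 1 and 2 mM, both well above the critical micelle concentration of roughly 0.17 mM, even after adding sample buffer. They are low for a concentrated lysate, so TTYH1 might extract less completely or retain more lipid. But to mimic a doubled subunit number, that extra load would have to approach the mass of the whole particle. With Coomassie replacing much of the detergent, I think a modest shift or some smearing is likelier. Differences caused during extraction are already excluded by the assumption of equal subunit number.

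Next I wonder whether the dye could split one complex more than the other. That can happen with fragile assemblies and would add faster bands. However, both samples receive the same dye, roughly 0.06% with three parts sample to one part buffer, and I have no specific reason to expect these related proteins to respond very differently.

Finally, the subunits differ in size, at roughly 50 kDa for TTYH1 and 58 kDa for TTYH3 before glycosylation. That gap of 15–20% is well short of a doubling, although a 10% gel could compress large species near the top.

I would therefore expect similar patterns, with the main bands in the same region and TTYH3 probably running slightly more slowly. Glycans and bound lipid could alter that offset, so I wouldn't read a small shift as different stoichiometry or assign an absolute subunit number from soluble markers. If a roughly twofold difference appeared, I would rerun both at matched detergent concentrations on a gradient gel before believing it.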